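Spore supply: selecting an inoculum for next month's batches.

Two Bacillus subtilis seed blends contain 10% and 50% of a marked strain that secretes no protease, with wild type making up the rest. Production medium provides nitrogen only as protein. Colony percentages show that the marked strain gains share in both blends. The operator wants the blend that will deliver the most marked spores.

The usual first choice is the blend richer in marked cells. However, non-producers can gain share while starving the whole culture. As rough Bacillus guides, expect to lose most yield at half non-producers, and possibly all measurable growth at 80%. A permeable partition will not prevent this.

Vary starting ratio and protein concentration in identical vessels, and follow each culture to its plateau. Choose by total spores multiplied by the marked fraction of spores. This check matters because results vary between labs, and other organisms' mixtures can catch up or outyield pure producers.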